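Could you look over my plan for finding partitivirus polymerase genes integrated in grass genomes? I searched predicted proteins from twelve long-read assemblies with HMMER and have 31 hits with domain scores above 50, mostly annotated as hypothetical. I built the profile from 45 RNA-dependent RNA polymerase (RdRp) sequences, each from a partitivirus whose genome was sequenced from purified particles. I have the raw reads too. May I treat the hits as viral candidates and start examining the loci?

Yes, keep your profile and move on to ordinary validation. High scores mislead when a profile's source alignment includes reverse transcriptase (RT) relatives, as has happened with Pfam PF05919 and PF00680. Such a profile recognizes cellular RTs, and its alignment has to be divided into RdRp and RT groups that then compete for each hit. Every sequence behind yours is the polymerase of a purified RNA virus, so there is no RT group to separate.

1. Run BLASTP against a collection containing both RdRps and RTs, and run PalmScan. Discard anything with a strong RT match or an RT-like core. This is routine with any profile, since the two enzyme families are distant homologues.

2. Retain proteins whose closest matches are uncharacterized plant proteins. Those entries may be unlabelled copies of the same viral gene.

3. Ask for at least two further kinds of support. You can use a PalmScan RdRp core, a BLASTP bit score above 50 against a known RdRp, a Foldseek bit score above 100 between the predicted structure and an RdRp, or a branch length below 1.5 to the nearest known RNA virus. These are rules of thumb, and they draw on overlapping evidence.

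4. Build a tree with your candidates, known RNA viruses and a few RTs. With only viral references, every candidate would have to land beside a virus.

5. Pass some known RTs, and some partitivirus RdRps outside your 45, through the same workflow to confirm that it rejects the former and recovers the latter.

6. Establish integration for each survivor. Look for grass DNA on both sides and for long reads spanning the junctions, because viral ancestry alone does not put a gene in a chromosome.

In the paper, state how the profile was built and how many of the 31 remained after each filter.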